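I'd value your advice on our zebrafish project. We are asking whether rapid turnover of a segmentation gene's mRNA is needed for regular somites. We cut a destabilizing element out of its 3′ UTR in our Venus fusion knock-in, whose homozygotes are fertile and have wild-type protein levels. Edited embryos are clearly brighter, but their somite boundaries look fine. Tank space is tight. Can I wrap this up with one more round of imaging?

Please find room for one more line, with the same deletion in fish that have no Venus. The fusion could be active enough to build a normal fish, yet weak enough that overproducing it does no visible harm. Neither fertility nor protein level excludes that, and further imaging would only reexamine the same fusion.

Inject wild-type embryos and recover a matching allele, as the deletion lies too near Venus to separate by breeding. Raise embryos from both edited lines and both parental lines under identical conditions.

Use the Venus embryos to quantify the increase, dividing background-subtracted mutant signal by background-subtracted parental signal in the same tissue at the same stage. Verify with RT-qPCR that the transcript responds comparably with and without the tag. Then grade boundary defects in all four groups, and let the untagged fish answer your biological question.

Stronger defects without Venus would implicate the tag. If both mutants look normal, your negative result is much firmer. This concern rests on limited evidence from worms, so only the comparison will show whether it applies to your fish.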